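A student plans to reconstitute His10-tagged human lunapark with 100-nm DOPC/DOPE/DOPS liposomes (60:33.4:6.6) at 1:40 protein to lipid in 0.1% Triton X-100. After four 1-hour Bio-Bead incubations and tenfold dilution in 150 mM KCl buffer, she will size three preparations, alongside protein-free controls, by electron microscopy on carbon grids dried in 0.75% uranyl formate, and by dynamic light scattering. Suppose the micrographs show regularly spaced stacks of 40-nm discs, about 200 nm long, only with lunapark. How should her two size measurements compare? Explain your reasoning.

If her conclusion proved wrong despite clean controls, the step to suspect would be grid preparation. Uranyl ions bind phospholipids, and drying can flatten vesicles and pile them together. Protein-free liposomes would not reveal an artefact that needed lunapark, such as separate protein-lipid discs stacking only as they dried.

To explain these images, though, drying would have to assemble discs repeatedly into ordered columns with a constant gap, while sparing the same PS-containing lipids in the controls. Flattening a 100-nm vesicle would also make it wider, not 40 nm across. Some shrinkage or clumping is plausible, but the likelier reading is that lunapark, abundant at 1:40, forms discs and holds them together in solution through its cytosolic domains.

The other risk lies in comparing the numbers directly. Microscopy gives length and width, whereas light scattering gives the diameter of a sphere that diffuses at the same rate. For a short cylinder, that is roughly its length divided by the sum of 0.4 and the natural logarithm of its aspect ratio. A stack measuring 200 by 40 nm therefore gives about 200/(1.6 + 0.4), or 100 nm. Variable lengths will broaden the distribution, and longer stacks will pull the intensity-weighted mean upwards.

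You should expect the measurements to be consistent once shape is allowed for, with a hydrodynamic diameter of roughly 100 nm or somewhat more, between the disc width and the stack length. This is also about the size of the control liposomes, so little change in light scattering would not mean that the stacks are artefacts. Separate discs would instead read roughly 30 to 40 nm. A reading near 100 nm would argue against free discs but cannot itself distinguish stacks from vesicles, so direct proof of their shape in solution would need cryo-EM of unstained material.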